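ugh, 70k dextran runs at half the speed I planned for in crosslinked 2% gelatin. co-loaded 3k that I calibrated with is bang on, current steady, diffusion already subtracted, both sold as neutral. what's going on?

Most likely the gel is sieving the 70k. Its radius is about 6 nm versus under 1.5 nm for the 3k, so crosslinked gelatin can halve its speed even at 2%. Dye charge is the runner-up, since "neutral" dextrans can carry a little, which could skew your 3k calibration.

Not every gel shows this size effect, so check by running both in a gel-free channel with the same buffer.

- If they move together, it's sieving. Reduce the crosslinker, or use 10 to 20k, which should lag less, if size is negotiable. A bright buildup at the gel entrance also points this way.
- If they separate, charge contributes. Get both with the same near-neutral label, such as Texas Red.

If you just need the planned distance, recalibrate on the 70k for each gel batch and run twice as long. Don't carry that factor to other recipes, since adding an anionic polymer such as polyacrylate can make the 70k outrun the 3k.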